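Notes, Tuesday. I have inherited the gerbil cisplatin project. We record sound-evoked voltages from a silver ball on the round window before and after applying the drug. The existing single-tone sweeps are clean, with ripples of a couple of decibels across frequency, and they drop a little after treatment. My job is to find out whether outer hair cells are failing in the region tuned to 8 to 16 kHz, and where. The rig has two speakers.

Most people would first add a louder tone right beside the probe tone and see how much response it removes. But that saturates cells at the probe's traveling-wave peak, where phase turns quickly and neighboring currents mostly cancel. For a chinchilla at 4 kHz, the removed part is about 18 dB below the whole microphonic. Our ripples promise nothing better, since a component that small can make 2-dB ripples.

A suppressor at 2.1 times the probe frequency reaches more basal cells whose currents add, giving a residual only about 8 dB down. It reports on the suppressor's place, so I must choose that frequency first.

I will sweep the suppressor from 8 to 16 kHz at this fixed ratio, with probes from about 3.8 to 7.6 kHz. I will start with the probe at 30 dB SPL and the suppressor at 55, on separate speakers. Modeling suggests that a much louder suppressor could hide lost amplification. At the probe frequency, I will subtract complex amplitudes: residual = response(probe) − response(both).

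Matching the probe-alone signal-to-noise ratio for a residual D dB down takes 2 × 10^(D/10) times the averages per condition, given independent noise. That means about 13-fold for 8 dB, against 125-fold for 18 dB.

I will record everything twice, take half the difference as noise, and require baselines 6 dB above it, with repeats agreeing within about 5 dB. If I add probes below 2 kHz, steep phase slopes will warn me of neural contamination.

Then I will plot the drug-induced change against suppressor frequency. It should line up with a second ratio's curve and with compound action potential threshold shifts.

These expectations rest on limited evidence from noise-damaged chinchillas, so I need gerbil pilots at several neighboring frequencies before fixing the averaging.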